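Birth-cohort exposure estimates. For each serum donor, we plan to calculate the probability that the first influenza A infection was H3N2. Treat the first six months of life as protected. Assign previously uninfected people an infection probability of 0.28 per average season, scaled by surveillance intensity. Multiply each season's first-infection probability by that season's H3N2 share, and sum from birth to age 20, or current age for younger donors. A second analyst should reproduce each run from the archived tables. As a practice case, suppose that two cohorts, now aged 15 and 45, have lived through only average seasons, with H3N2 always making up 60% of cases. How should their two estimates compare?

The thing I would check is that your two sums stop at different ages. The younger cohort has about 14.5 susceptible seasons, while the older has 19.5 before reaching the cap. Because you are summing first-infection probabilities without rescaling them, anyone still uninfected at the cutoff contributes nothing, which pulls the younger estimate down.

We can size that directly. The chance of escaping an average season is 0.72, so the fraction never infected is about 0.72 to the power 14.5, or 0.9%, in the younger cohort, and 0.72 to the power 19.5, or 0.2%, in the older. Multiplying the infected fractions by 0.60 gives about 0.595 and 0.599. To open a gap of even five percentage points, roughly 8% of the younger cohort would have to remain uninfected, around ten times what your model gives. The older cohort's additional 25 years beyond the cap hardly matter, because almost no first infections remain to be counted.

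The protected six months could also cover more or less of a winter, depending on birth month. Shifting exposure by half a season either way changes the younger estimate by only about 0.1 percentage point, and the constant subtype share means that the timing of infection cannot favour either subtype.

You should therefore expect essentially the same estimate for both cohorts, about 60%, with the 15-year-olds lower by roughly 0.4 percentage points. Your second analyst can use 0.595 and 0.599 as approximate check values, and dividing each by its probability of any infection should return exactly 0.60. That distinction would matter if your real donors include young children, many of whom are still uninfected, but the calculation is sound as it stands for these two cohorts.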